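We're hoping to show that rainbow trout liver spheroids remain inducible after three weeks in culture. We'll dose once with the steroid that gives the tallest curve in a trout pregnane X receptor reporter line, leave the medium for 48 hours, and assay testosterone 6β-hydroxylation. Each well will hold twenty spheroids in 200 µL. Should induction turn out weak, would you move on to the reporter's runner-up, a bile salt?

Both choices come from a league table drawn up outside the tissue you care about. When the test cell and the target tissue process chemicals differently, whole classes of compound can be overrated, and going down the table may just repeat the disappointment.

Liver cells routinely process steroids and bile salts, and yours will have two days to work on a single dose. Two weak responses could persuade you that the spheroids have lost their inducibility when they haven't.

I can't say that trout will behave this way. In primary zebrafish hepatocytes, however, reporter curves are useful for finding doses and undependable for ranking peak induction. The steroid androstanol outdoes phenobarbital in the reporter but gives only about half its enzyme activity, even though fish have no constitutive androstane receptor for phenobarbital to work through. Metabolic loss is a candidate explanation that still needs testing.

I would therefore try phenobarbital next, whatever its place in your table, in a series reaching about 3 mM for 48 hours, with viability measured. Alongside it, repeat the steroid with and without replenishment, or measure how much parent compound remains in the medium. If depletion is responsible, the parent should disappear and fresh doses should improve induction. Judge the spheroids by whichever treatment works best in them.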